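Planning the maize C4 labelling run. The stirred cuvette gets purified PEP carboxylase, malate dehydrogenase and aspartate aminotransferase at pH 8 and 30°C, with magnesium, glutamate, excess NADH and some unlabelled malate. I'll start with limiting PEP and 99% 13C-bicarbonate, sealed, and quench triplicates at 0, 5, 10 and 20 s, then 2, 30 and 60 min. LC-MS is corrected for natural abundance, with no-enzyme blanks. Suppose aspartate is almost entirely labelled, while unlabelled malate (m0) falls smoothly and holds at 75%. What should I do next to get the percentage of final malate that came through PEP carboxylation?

The tempting calculation is 100 minus 75, but that requires newly made malate to carry a label and the starting malate to stay without one. My bicarbonate is 99% 13C in the bottle, whereas buffer at pH 8 also holds ordinary bicarbonate absorbed from air before sealing. Carboxylation using that carbon would make m0 malate and lead me to underestimate. However, aspartate comes from the same oxaloacetate pool and has no unlabelled starting stock. Since it is almost entirely labelled, that dilution must be small.

Malate dehydrogenase is also reversible, so my starting malate could feed back into oxaloacetate as NAD accumulates. Excess NADH strongly favours reduction, although that alone would not exclude isotope exchange over an hour. Again the aspartate is informative, because extensive exchange through both enzymes would pull its enrichment towards that of malate. The two remain far apart, and the smooth fall to a plateau is what I expect when limiting PEP runs out.

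Then there is whatever came along with the purified enzymes. Fumarase is a plausible passenger in a tissue-derived dehydrogenase, and it would scramble label between carbons 4 and 1 through symmetrical fumarate. That would matter for positional analysis, but intact malate would still be one mass unit heavier. Contaminating malic enzyme could introduce label by another route, yet I supply neither pyruvate nor NADP, and appreciable exchange using NAD should keep m0 drifting between 30 and 60 minutes. It holds steady.

None of these calls for another experiment, so my next step is arithmetic. The labelled fraction of final malate, already corrected for natural abundance, is 0.25, and I divide it by the labelled fraction of its precursor, read from aspartate. An enrichment of 99% gives 25.3%, and even 95% gives only 26.3%. I will calculate this for each final replicate and report, with good confidence, that about 25% of the malate in the cuvette came through PEP carboxylation.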